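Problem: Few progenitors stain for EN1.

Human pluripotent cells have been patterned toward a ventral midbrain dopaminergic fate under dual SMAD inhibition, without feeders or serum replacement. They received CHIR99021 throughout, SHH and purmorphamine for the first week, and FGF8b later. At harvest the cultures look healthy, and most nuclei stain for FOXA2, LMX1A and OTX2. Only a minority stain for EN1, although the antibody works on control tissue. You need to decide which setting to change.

Possible cause: Purmorphamine was withdrawn too soon. FOXA2, LMX1A and OTX2 spread before midbrain identity is complete, so they cannot tell you that Hedgehog stimulation has finished its job. Continuing purmorphamine can markedly raise the EN1-positive fraction while those three percentages stay flat. WNT and FGF8 also matter, but adjusting FGF8 alone may leave EN1 low.

Remedy:

1. On day 0, start 100 nM LDN193189, 10 µM SB431542 and about 0.8 µM CHIR in Neurobasal with B27. Titrate CHIR until OTX2 transcripts dip modestly without GBX2 induction. Remove SB431542 on day 5.
2. Add 2 µM purmorphamine and 100 ng/mL SHH on day 1, and **keep both until patterning ends**. A day 0 start can lower LMX1A or make batches more variable.
3. Include 100 ng/mL FGF8b from day 9 and raise CHIR to 7 µM from day 11. Maintain both until harvest, preferably on day 16.
4. Confirm the duration in at least three differentiations. Give sister wells either one week of purmorphamine or continuous purmorphamine, matching everything else, including SHH and harvest day.
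5. Divide EN1/LMX1A double-positive cells by all nuclei. Adopt the schedule that consistently scores highest while preserving FOXA2 and OTX2. Use stained cells, because extra transcript need not mean extra positive cells.
6. Afterward, optimize harvest day and the CHIR boost separately.
7. Confirm OTX2 co-expression and low GBX2 and KROX20, since anterior hindbrain also expresses EN1. After maturation, check that TH-positive neurons retain EN1 and FOXA2.

Limits: Evidence for the duration effect is thin and its mechanism is untested, so do not skip step 4. The gain may differ without SHH protein, FGF8 or the CHIR boost, and may be small if an early WNT boost already gives high EN1. Longer exposure has not itself been shown to improve grafts.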